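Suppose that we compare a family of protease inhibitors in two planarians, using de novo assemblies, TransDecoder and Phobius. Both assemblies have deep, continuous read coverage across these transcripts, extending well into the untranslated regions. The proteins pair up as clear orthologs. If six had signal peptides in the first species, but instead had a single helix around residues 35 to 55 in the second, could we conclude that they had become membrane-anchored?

One naturally fears that the second assembly is more fragmented, but continuous coverage into the untranslated regions answers that.

Consider instead what separates the two calls. Each describes a hydrophobic stretch, and they differ largely in how far it lies from an inferred origin. Whenever a label depends on such a distance, moving the origin can imitate a change in the object itself.

Here TransDecoder sets the origin. It can select an upstream methionine that the animal doesn't use or, lacking an in-frame stop, translate from the edge of the transcript. The added residues carry a real signal peptide inward, where Phobius can read it as a transmembrane helix. A difference in untranslated sequence could thus pass for the evolution of an anchor, and secretion in the second species would be undercounted. The calls alone would not support the conclusion.

Before removing the six from the secreted set, find the methionine closest to each helix, searching upstream so that the hydrophobic core is preserved. Delete everything ahead of it and rerun Phobius. Adopt the new start only if a signal peptide appears, and record any protein without such a methionine as unresolved.

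Because a true anchor can also resemble a signal peptide once trimmed, align each rescued protein with its homologs. If the original start was wrong, they should begin near the new one, and the deleted segment should not be conserved. Confirm the cleavage site with a second predictor, and list proteins that pass as predicted secreted, noting the revised start.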